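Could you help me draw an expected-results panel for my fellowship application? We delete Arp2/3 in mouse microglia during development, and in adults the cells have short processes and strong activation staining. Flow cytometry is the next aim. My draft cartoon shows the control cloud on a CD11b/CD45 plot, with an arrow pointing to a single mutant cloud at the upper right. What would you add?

That arrow predicts a CD45 increase your histology cannot justify, and it overlooks possible CD11b loss. Redraw the mutant as two clouds in the CD45-low band, one near controls and one far lower on CD11b. Activation markers can climb while identity markers drop, and cells are affected unequally.

In the methods, propose viewing all CD11b intensities among live, single, lineage-negative CD45-low cells, because requiring bright CD11b could exclude many microglia. Label the drawing a hypothesis, as it rests on one model, and test it by measuring CD45 and the CD11b-low fraction in each animal.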